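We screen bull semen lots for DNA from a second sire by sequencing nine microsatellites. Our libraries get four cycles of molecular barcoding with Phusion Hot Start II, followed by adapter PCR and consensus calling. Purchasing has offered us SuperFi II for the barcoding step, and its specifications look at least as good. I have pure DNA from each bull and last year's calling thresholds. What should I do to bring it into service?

Remeasure your stutter thresholds first, or slipped copies could pass for a second sire. Although both enzymes proofread and have DNA-binding domains, provisionally expect SuperFi II to double stutter. The barcoding enzyme can outweigh the adapter enzyme even in raw reads, and consensus keeps the ratio because early errors can dominate families.

Barcode the same pure DNAs with both, leaving adapter PCR unchanged. For each locus, divide n−1 and n+1 reads separately by all assigned reads, then repeat after consensus with at least three reads per family. Set thresholds from those values, since the doubling is thinly established and may differ for your repeats.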